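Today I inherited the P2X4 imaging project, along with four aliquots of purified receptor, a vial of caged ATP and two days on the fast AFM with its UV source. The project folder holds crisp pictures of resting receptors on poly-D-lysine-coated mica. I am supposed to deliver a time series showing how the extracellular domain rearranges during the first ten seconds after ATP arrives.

My first impulse is to reuse that surface, but it could cost me the event. On polylysine, P2X4 can need millimolar ATP and minutes to do what otherwise takes seconds. The coating may restrain subunits or sequester ATP. I need the loosest attachment I can image, with averaging to restore detail.

I will cover freshly cleaved, uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature. Then I will rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Calcium stays out because it can prevent the wider lobe separation.

The protein gets about 30 minutes to adsorb and a gentle rinse. I want at least ten separate particles per field. Next I will add 200 µM caged ATP, shielded from light, having calibrated how much my flash releases. I will record a baseline and uncage while scanning at two frames per second.

Many particles will move, and I accept that. I will find them in each frame, align them, and average about ten at each time after the flash. Picking only lobed particles or imposing threefold symmetry could flatter the result, so I will inspect individuals and unsymmetrized averages, checking that each receptor's lobes travel together.

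My controls are UV alone, reversal after ATP washout, and receptors in a supported bilayer. The bilayer is also my fallback if particles detach or need lipids. Should the response take minutes, I will question the surface before adding more ATP.

The evidence does not cleanly separate surface effects from pH and ATP delivery, or establish what KCl itself contributes. I can check by changing only the surface. In the write-up I will describe lobe separation, which alone cannot prove pore dilation.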